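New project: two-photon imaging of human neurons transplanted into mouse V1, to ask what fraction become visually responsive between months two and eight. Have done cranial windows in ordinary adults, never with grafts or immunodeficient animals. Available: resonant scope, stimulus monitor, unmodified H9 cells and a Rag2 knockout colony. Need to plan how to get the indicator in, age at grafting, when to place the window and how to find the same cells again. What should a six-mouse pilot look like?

I'd graft adults at 8 to 12 weeks and place the window in the same surgery, which uses your existing skills. Neonatal grafting gives better dispersion and integration, so switch to that, with windows at six weeks, if adults produce only compact lumps.

First check the colony: Rag2 knockouts retain NK cells, so Rag2/Il2rg or NSG hosts are safer for adult grafts. Arrange barrier handling at the scope.

Differentiate H9 into cortical progenitors and transduce about a week before grafting with a lentivirus expressing GCaMP6s and nuclear red protein under human synapsin. Labeling beforehand identifies cells as human. Inject roughly 20,000 to 50,000 cells in 0.5 microliters, 300 microns deep, under a 4 mm window. Brief DAPT pretreatment helps limit overgrowth.

Graft two batches of three. Take one mouse for histology at two months and follow five monthly. Map V1, then relocate cells using vessels and red reference stacks. Show awake mice eight grating directions plus blanks, with at least ten repeats.

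Define responsiveness against shuffled data beforehand, and count all red neurons in the denominator, including silent ones. Report this as a fraction of labeled neurons, since reporters can shut off as neurons mature, possibly hiding responsive cells. To check, stain for human nuclear antigen and NeuN at two and eight months, and compare the share of human neurons with native red signal bright enough to image.

Expect few responses early. I'd scale up if three mice retain clear windows and about 30 trackable cells each at month four, while following them to eight.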